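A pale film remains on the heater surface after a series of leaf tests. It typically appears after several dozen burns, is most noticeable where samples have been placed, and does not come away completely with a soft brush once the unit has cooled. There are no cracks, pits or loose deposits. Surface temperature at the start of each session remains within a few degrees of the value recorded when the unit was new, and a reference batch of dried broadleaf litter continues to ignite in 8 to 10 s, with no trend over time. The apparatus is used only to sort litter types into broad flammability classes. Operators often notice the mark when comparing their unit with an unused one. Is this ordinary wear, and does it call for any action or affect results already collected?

Yes, this is ordinary wear. It needs no corrective action and gives no reason to doubt the results already collected. The film is most likely mineral ash from the leaves, which bonds lightly to the hot surface where samples sit.

The reference litter is the best evidence, because it tests the heater as it is actually used. A steady ignition time of 8 to 10 s, together with an unchanged surface temperature, shows that any effect is far too small to move a litter type between broad flammability classes.

Carry on brushing off loose ash once the unit is cold. If the manufacturer allows it, a wipe with a cloth barely dampened with distilled water may lift some more, with the unit unplugged and left to dry fully before use. Avoid scraping, abrasives and chemical cleaners, which are more likely to harm the surface than the film is.

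Keep running the reference batch each session, stored sealed and dry so that moisture uptake doesn't mimic a heater fault. Look again only if its ignition times or the surface temperature drift consistently, or if cracks, pits or a raised crust appear. A photograph of the normal film in the operating notes will reassure anyone comparing their unit with a new one.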